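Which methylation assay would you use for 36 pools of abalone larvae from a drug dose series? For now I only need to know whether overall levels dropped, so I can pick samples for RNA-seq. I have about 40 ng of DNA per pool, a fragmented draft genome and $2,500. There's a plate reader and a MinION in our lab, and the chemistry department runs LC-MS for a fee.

I'd use LC-MS/MS. It measures global 5mC directly, resolves modest drops and doesn't depend on your assembly. A sensitive triple quadrupole can usually work with 10 to 20 ng. At a rough $20 to $50 per sample, you'd spend $720 to $1,800 plus standards and enzymes, but get a quote that includes setup.

- Ask whether chemistry already measures nucleosides, and test spare control DNA at 5, 10 and 20 ng first.
- Quantify by Qubit, remove RNA and digest to nucleosides with a commercial mix.
- Report methylated deoxycytidine as a fraction of total deoxycytidine, ideally using isotope-labeled internal standards.
- Randomize the run order, and include a digestion blank and replicate digests of one control to see how small a drop you can trust.

Run the controls and top dose first. If they don't differ, you've saved most of the money and DNA.

If chemistry can't reach that sensitivity, use shallow EM-seq on about 10 ng per pool with conversion controls. A fragmented genome is fine for a global average, though the budget may cover only a subset. The MinION becomes attractive with a few hundred nanograms per pool, since amplification erases methylation. I'd skip ELISA, which would consume your DNA and could still miss the drop.

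When choosing RNA-seq samples, favor the lowest dose with a reproducible reduction, even of a few percent, and an intact body plan. Cytidine analogs can deform invertebrate larvae without demethylating them, so if you used one and levels don't move, pilot other compounds side by side. Include GSK-3484862 and zebularine, treating both as unproven in abalone.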